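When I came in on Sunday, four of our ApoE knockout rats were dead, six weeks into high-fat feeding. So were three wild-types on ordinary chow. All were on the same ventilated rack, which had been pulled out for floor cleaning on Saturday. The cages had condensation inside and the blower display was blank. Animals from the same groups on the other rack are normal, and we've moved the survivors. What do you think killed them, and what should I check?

They most likely suffocated because the rack lost ventilation, probably after being left unplugged on Saturday. Without airflow, tightly sealed cages can lose oxygen and accumulate carbon dioxide, heat and moisture within hours. That fits the condensation and blank display, while the dead wild-types and healthy second rack argue against diet or genotype.

Call the veterinarian and facility manager now. Have the survivors examined today, and watch for labored breathing, neurological signs and weight loss for several days. Refrigerate the carcasses, without freezing, for prompt necropsy, although findings may be nonspecific. Check any other racks that were moved.

Photograph the setup, then check the plug, switch and both ends of the cord, followed by the outlet, breaker and fuse. If power is reaching it, suspect the blower itself. Inspect the hoses and cage docking, and compare any blower logs with the cleaning time. If airflow never stopped, ask which cleaning chemicals were used and review room temperature records.

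Before reusing the rack, have cage airflow verified and find out why no alarm reached anyone. Add a remote alarm that works without mains power and a signed airflow check after every move.

Report the incident to your animal care committee, and flag the survivors in your dataset, since hypoxia and heat stress could affect inflammatory and cardiovascular endpoints.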